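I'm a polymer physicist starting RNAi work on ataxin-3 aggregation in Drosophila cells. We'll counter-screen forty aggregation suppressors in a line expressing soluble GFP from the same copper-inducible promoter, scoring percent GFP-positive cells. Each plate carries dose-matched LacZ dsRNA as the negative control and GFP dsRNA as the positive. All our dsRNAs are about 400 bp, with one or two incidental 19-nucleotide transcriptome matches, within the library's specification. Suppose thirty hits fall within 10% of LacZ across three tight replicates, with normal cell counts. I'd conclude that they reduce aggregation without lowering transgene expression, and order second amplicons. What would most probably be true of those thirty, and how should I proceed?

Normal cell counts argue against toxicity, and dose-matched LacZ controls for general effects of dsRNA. But what controls for LacZ's own sequence? All your dsRNAs have one or two transcriptome matches, so LacZ does too, and it could silence a fly gene that supports transgene expression. Second amplicons test the hits' sequences while leaving that reference unchanged. Tight replicates would repeat its bias, and GFP dsRNA shows only that silencing works.

Suppose, for illustration, that LacZ leaves 80 percent of the normal signal. A hit matching it has then lost 20 percent, and one at your lower limit has lost 28. Nucleation depends steeply on concentration, so that loss alone could suppress aggregation.

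What you could say of the thirty is that they resemble this particular dsRNA. They may all lower expression along with it, and these plates cannot tell you whether they do.

Hold the order and compare LacZ with untreated cells and an unrelated, dose-matched dsRNA with no 19-nucleotide matches on either strand. Induce them identically in independent experiments, and measure intensity per cell too, since percent positive can hide partial losses. If all three agree well within 10 percent, the baseline stands. If LacZ alone is low, replace it and retest the thirty against the clean control in both the GFP and ataxin-3 lines. Buy second amplicons for those that still pass.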